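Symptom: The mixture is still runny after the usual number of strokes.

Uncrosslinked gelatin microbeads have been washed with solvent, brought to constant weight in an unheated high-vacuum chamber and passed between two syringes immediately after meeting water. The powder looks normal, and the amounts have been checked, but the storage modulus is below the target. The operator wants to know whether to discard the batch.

The telling detail is the high-vacuum chamber, followed by mixing with no pause. Such drying slows water uptake despite the lack of heat, and beads must hydrate before shear can bind them. Discarding the batch would probably waste sound material.

To confirm the cause, set 20 µL of water on the powder. Absorption should take about one second, and several seconds indicates poor wetting. Next, prepare three samples with immediate mixing and three with a 60-minute soak first. Match the stroke count, bead size and trapped air, since each strongly affects stiffness. If soaking restores the modulus, hydration was the limit.

To use this batch, keep the hour's soak, and make it the default for all vacuum-dried stock.

To prevent a recurrence, dry future batches in a thin, ventilated layer at atmospheric pressure for 24 hours, at 25 °C and near 25% relative humidity. Seal them at stable mass without evacuating them. Weaker vacuum and freeze-drying are untested substitutes, so apply both checks before relying on either.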